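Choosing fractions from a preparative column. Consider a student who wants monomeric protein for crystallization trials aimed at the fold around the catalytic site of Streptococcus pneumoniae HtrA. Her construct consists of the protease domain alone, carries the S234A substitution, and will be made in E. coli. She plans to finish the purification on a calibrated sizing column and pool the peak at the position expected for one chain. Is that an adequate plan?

A quick verdict against this plan would attach the behavior of one construct to another. The S234A substitution does complicate work on the full ectodomain, which includes the PDZ domain. That protein gives a hexamer peak in addition to monomer, although its wild-type counterpart is monomeric. Anyone seeking the ectodomain's resting state must therefore size the active protein alongside it.

The student, however, is making the isolated protease domain, which remains a monomer with this same substitution. Her aim is also to examine a fold, and she makes no claim about how the complete protein assembles. Preparing a wild-type partner would not change which fractions she collects.

Ordinary practice is sufficient. She should equilibrate the column in her storage buffer, spin the sample to remove precipitate, and load a small volume to preserve resolution. She should then examine fractions across the peak by SDS-PAGE, leaving out any that contain contaminants or fragments. The right course is to pool the clean monomer fractions, concentrate them and set up the trials as planned.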